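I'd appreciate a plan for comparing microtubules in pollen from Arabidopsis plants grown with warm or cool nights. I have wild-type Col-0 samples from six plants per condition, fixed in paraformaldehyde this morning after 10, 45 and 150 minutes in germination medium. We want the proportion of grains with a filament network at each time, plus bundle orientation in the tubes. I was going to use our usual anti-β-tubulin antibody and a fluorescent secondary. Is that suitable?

Yes, go ahead. Seeing microtubules in Arabidopsis grains becomes difficult when you express fluorescent tubulin for live imaging, because it stays largely diffuse. That is when a LAT52-driven MAP4 binding-domain reporter is worth making. Your samples are fixed wild-type pollen, and antibodies reveal the native arrays in both grains and tubes.

1. Wash out the fixative with microtubule-stabilising buffer.
2. Digest the walls lightly, permeabilise and block, following your normal pollen protocol.
3. Apply the primary and secondary antibodies, processing both temperature groups together. Include a sample without primary antibody, since the pollen wall autofluoresces.
4. Inspect a cool-night sample first. Staining success is mixed between labs, so confirm that you can see filaments inside your own grains and tubes.
5. Acquire confocal stacks with identical settings, and score coded images for networks and for bundle angle relative to the tube axis.
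6. Calculate values for each plant, then compare conditions at each time.

These snapshots will answer your question about population differences without a transgenic line.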